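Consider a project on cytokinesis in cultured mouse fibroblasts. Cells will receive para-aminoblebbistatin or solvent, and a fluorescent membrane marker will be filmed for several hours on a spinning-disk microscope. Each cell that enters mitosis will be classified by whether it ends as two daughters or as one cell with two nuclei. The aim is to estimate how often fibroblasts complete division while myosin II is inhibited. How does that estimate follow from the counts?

The obvious estimate is D/(D + B), where D counts completed divisions and B counts mitoses ending in a binucleate cell. It describes division under inhibition only if the inhibition lasts through filming. Every event in both counts comes from an illuminated cell, so the movies cannot test that assumption alone.

There is a reason to test it. Purple sea urchin embryos arrested with this inhibitor begin constricting under 5–7 minutes of intense white fiber-optic light and can divide with the drug still around them. Light might inactivate the compound, or heat might let partly inhibited embryos constrict. Release has not been established for fibroblasts or fluorescence excitation, so you must check your own system.

Because dark cells cannot be filmed, the check needs an endpoint that can be read with or without a movie.

1. Prepare matched treated dishes, protected from light, along with solvent controls.
2. Run the full filming schedule on one treated dish and keep another dark for the same period.
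3. Match their temperatures, watching for heating at the microscope.
4. Verify that solvent-treated cells have divided during that period.
5. Score both treated dishes at the same time and by the same criteria, using the exposed fields in the filmed dish. Treat pronounced furrows and completed divisions as escape, but not slight constriction. Binucleate cells indicate failed division.

The dark dish shows what the treatment permits by itself, and the filmed dish shows what it permits during observation. If both show escape, examine dose, dissolution and timing before concluding that the cells divide despite inhibition. If neither does, the exposure is usable for viewing. If only filmed cells escape, try lowering light and heat and run the comparison again.

Use D/(D + B) from the movies only when filming leaves the outcome unchanged. Otherwise, report endpoints from unexposed dishes.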